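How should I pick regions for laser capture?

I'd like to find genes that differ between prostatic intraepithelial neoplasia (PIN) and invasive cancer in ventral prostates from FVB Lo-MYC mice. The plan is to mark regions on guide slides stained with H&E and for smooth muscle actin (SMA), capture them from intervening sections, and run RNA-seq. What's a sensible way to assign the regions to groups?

Most people would start by putting SMA-ringed glands in the PIN tube and SMA-poor glands in the cancer tube. In Lo-MYC, though, cribriform PIN commonly loses nearly all its SMA without visible invasion, and generally keeps some basal cells. Your "invasion genes" could partly reflect a comparison between two kinds of PIN.

Add a keratin 5 or p63 guide slide, using benign glands as positive controls, and collect three groups.

1. Collect glands with no stromal extension as PIN, however thin the sheath. Annotate any complete SMA gaps.
2. Collect buds or nests entering stroma through SMA-free areas as apparent microinvasion. They can retain basal cells and look less atypical than PIN.
3. Collect infiltrating glands without basal cells as unequivocal carcinoma, once a deeper guide section confirms this. Expect most microinvasive foci to fall outside this group.

This sorting hasn't been shown to be more accurate, and whether glands with complete gaps and lingering basal cells are already invading is an open question. Separate samples stay interpretable either way, so make separate libraries and compare each invasive group with PIN.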